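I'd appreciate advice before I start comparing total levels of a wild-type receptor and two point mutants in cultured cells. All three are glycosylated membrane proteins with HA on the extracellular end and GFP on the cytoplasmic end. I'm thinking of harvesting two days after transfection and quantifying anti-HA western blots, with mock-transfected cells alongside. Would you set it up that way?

Probe identical lysates with anti-GFP as well as anti-HA before you quantify anything. For each construct, compare the positions and proportions of bands that the mock lane lacks.

A Roche anti-HA antibody misses the abundant mature form of an externally HA-CLIP-tagged M3 receptor variant on denaturing blots from HEK293-derived cells. I can't tell whether yours will follow suit, but if so, a mutant that matures poorly could look better expressed than wild type. Stay with anti-HA if the antibodies agree for all three, and use anti-GFP throughout if HA undercounts a receptor band.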